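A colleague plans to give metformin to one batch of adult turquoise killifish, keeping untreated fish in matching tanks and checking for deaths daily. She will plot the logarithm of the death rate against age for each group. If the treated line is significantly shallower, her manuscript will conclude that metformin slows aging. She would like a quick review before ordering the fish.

The experiment can measure a survival benefit, but the proposed conclusion goes too far. Among genetically diverse female mice, rapamycin can strongly flatten the Gompertz slope in one cohort and leave it without significant change in another kept differently, despite equal overall benefit. Killifish may or may not do likewise, so she should find out.

She should raise independent batches, start treatment at the same age, and directly compare slope and baseline effects. Slower aging is claimable only under conditions where the flattening recurs. I recommend approving this batch for survival curves and a hazard ratio, with the aging claim removed.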